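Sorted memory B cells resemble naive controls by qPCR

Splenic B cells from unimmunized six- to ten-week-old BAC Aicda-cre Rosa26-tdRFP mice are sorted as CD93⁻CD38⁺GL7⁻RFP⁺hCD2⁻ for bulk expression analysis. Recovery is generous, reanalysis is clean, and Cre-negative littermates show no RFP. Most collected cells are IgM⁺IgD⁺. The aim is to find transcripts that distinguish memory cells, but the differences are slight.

The telling detail is the abundance of IgM⁺IgD⁺ cells from young, unimmunized donors. These are probably naive cells that recombined the reporter during development. They lose CD93 on maturing, and Cre-negative littermates cannot expose them.

To confirm the cause, determine RFP frequency in each animal's T2 and mature non-germinal-center compartments. The first divided by the second estimates how much labeling is developmental, assuming consistent labeling and no survival difference. Values around one implicate nearly all of it. The effect is not seen equally in all labs, so verify it for your driver, reporter and age.

To fix the sort, make the existing gate a parent and take its IgM⁻IgD⁻ cells, ideally IgG⁺ or IgA⁺. Keep CD3 in the dump. Recover unswitched candidates separately as non-marginal-zone IgM⁺ cells with CD73, CD80 or PD-L2, noting that other memory cells are forfeited. Make up numbers with extra spleens. Finally, assess enrichment from the fraction of mutated JH4 intron sequences, against unlabeled naive and germinal center controls.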